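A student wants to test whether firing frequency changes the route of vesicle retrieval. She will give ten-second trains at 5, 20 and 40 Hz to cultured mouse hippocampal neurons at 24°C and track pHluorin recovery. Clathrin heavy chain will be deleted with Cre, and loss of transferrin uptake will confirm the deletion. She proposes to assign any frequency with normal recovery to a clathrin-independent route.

**1. Would normal recovery at 20 Hz support her assignment?**

It would not. Removing about three quarters of somatic clathrin largely eliminates transferrin uptake but barely affects retrieval under these conditions. Removing about nine tenths strongly suppresses both. Her check can thus be passed before retrieval has been tested.

**2. What should she do instead?**

She should follow cultures daily for about six days, down to 90% loss, measuring somatic and bouton clathrin, uptake and peak-normalized retrieval. She then plots both processes against residual clathrin for each frequency. Her own curves are essential, because laboratories reach different answers and the 20 Hz pattern cannot be assumed at other frequencies. A block is validated by wild-type rescue, acid quenching of the lingering signal, and unreduced AP2 and dynamin.

**3. How should she interpret the curves?**

Wherever retrieval continues, she should state only how much loss it survives. Wherever it fails only near 90% and is rescued, she should call it clathrin-dependent and compare frequencies at that depth.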